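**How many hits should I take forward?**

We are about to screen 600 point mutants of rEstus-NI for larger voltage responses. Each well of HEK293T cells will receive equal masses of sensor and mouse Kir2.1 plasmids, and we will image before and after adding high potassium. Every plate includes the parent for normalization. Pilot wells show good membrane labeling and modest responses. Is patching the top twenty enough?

**Best answer**

Each well's signal will arise from two properties: how well the mutant reports voltage and how strongly Kir2.1 suppresses it. Expect the parent to lose about half its response, while otherwise similar mutants may lose anywhere from a sixth to two thirds. Your winners could simply be the most resistant. Dividing by the parent leaves that bias intact, and patching twenty hits cannot rescue good variants you discarded.

Change the channel before screening:

1. Try Kir2.2, adjusting its DNA against measured resting potential, since low interference does not guarantee adequate hyperpolarization.
2. Clamp the parent and several mutants from −120 to +80 mV, with and without it, normalizing to −120 mV.
3. Fit each cell to F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), with amplitude A, midpoint Vh and slope factor k. Do not trust fits to nearly flat responses.
4. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone).

Run the library once losses and midpoint shifts are small and the mutants keep their order.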